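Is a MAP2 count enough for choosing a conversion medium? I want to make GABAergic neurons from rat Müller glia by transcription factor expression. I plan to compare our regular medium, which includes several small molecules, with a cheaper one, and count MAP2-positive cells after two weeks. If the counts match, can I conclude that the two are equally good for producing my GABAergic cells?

No, because equal neuron counts can conceal very different subtype yields. In dopaminergic conversion of human stem-cell-derived glial progenitors, cocktail-free B27/Neurobasal gives roughly tenfold or greater enrichment for tyrosine hydroxylase over standard NDiff227 with its cocktail, at similar neuron yield. Whether your cells are similarly sensitive needs checking, and adult fibroblasts actually benefit from part of that cocktail. Split one transduced batch between your media, including each base with and without the small molecules. Co-stain for GABA and MAP2, and choose the medium giving the most double-positive cells per well.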